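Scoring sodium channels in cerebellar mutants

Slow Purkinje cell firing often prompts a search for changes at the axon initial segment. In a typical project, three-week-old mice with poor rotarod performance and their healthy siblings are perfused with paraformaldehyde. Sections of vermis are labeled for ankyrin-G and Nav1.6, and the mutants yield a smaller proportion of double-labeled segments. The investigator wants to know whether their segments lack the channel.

An unstained segment may still contain Nav1.6. Paraformaldehyde and weak antibodies can produce false negatives, and parallel processing does not guarantee equal errors across genotypes. With better detection, both groups may prove almost entirely positive. Restaining must therefore precede any claim of loss or lowered levels.

Follow a PBS perfusion with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Postfix overnight, cryoprotect and section at 20 µm. Block for at least two hours in 10% goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer. Apply Nav1.6 and Kv1.2 antibodies overnight at room temperature, then secondaries for two hours, washing before and after.

Kv1.2 outlines the pinceau around each segment by postnatal day 17, whereas ankyrin-G labels confusingly many granule layer structures. Verify pinceaux in both groups, then express Nav1.6-positive segments as a percentage of those located in each animal. Unless controls approach 100%, improve the antibody or dilution before comparing.

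Glyoxal's own contribution remains unmeasured, but varying only the fixative will test it.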